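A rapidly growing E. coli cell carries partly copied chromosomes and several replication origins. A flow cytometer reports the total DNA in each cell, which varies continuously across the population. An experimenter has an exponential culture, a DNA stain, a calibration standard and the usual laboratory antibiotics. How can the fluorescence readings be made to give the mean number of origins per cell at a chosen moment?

The natural first attempt is to stop protein synthesis with chloramphenicol, block division, let forks finish and count chromosomes. Consider what that counts.

A cell with n origins finishes with n chromosomes, or 2n if it initiates once more. If late-firing cells held a fraction q of all the starting origins, then

mean chromosomes = mean starting origins × (1 + q).

Thus a completed runout without division gives an upper bound. Doubling a power of two gives another, so sharp peaks cannot reveal q, and extra incubation cannot reduce it.

Although chloramphenicol halts translation within seconds, initiation persists longer than in rifampicin, potentially adding about a quarter to the count. To keep q small, add rifampicin (300 µg/ml) with cephalexin (36 µg/ml). Incubate for about four hours, until the peaks are discrete and stable. With f(n) the fraction of cells containing n chromosomes, estimate mean origins as Σ n·f(n).

Even rifampicin may not make q zero, and laboratories disagree about the difference between the drugs. Measure yours by splitting a culture between them, with cephalexin in both halves, and taking the ratio of means.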